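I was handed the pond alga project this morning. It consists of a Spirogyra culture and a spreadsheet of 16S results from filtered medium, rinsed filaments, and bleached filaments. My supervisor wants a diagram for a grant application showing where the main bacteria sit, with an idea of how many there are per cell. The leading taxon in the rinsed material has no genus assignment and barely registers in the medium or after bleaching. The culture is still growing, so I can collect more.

My instinct is to draw it on the wall, but what would I see if it lived inside? Possibly the same table. An algal endosymbiont can supply about a third of the reads before bleach and under 5% afterward. The bleach might reach its DNA inside the host, or most of its population might be an extracellular stage. More replicates would just repeat either effect, and dividing bleached by rinsed won't give me the share inside.

First, I'll use the comparison of rinsed filaments with medium to establish association.

Second, I'll place the sequence in a tree. If it belongs to an obligately intracellular group, internal replication becomes likely despite the drop.

Third, I need 18S sequencing, because a pond culture could hide an amoeba that is the real host.

Fourth comes the step that decides the diagram. I'll do fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control, then inspect confocal stacks in orthogonal views to see which side of the wall the signal occupies. I'll confirm by transmission electron microscopy if I can.

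Fifth, I must score many cells, since a taxon can dominate reads while most hosts carry none. Digital PCR will give me its 16S copies. FISH flow cytometry would normally give the positive fraction, but with filaments I'll count under the microscope. Bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). That includes attached bacteria.

Sixth, I'll sample throughout growth, because relative abundance can shift more than threefold.

Until I have images, my caption will give both percentages, say "closely associated, location unresolved," and list surface attachment, an extracellular stage, and internal DNA loss as possibilities. The evidence for this caution is slim and may not transfer to Spirogyra. DNA damage is unproven, so I can't correct for it. The bacterium may yet belong on the wall.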